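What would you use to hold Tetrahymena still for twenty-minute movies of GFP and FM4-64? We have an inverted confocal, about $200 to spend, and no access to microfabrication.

I'd use a low-melting-point agarose pad in a glass-bottom dish, which should fit your budget.

1. Cast a 1 mm pad of 2% agarose in 10 mM Tris, pH 7.5. Include 5 µM FM4-64 for continuous labeling.
2. Put 2 to 3 µl of concentrated cells on the #1.5 glass and lay the cooled pad on top.
3. Wick away liquid until the cells just stop, then add damp tissue and close the lid.
4. Image at low laser power, choosing cells with beating cilia and a cycling contractile vacuole.
5. Mount afresh for each movie. Immobilized cells can gradually develop large, dye-filled multivesicular bodies, easily mistaken for endosomes. Check whether agarose causes this, and keep cells with few or none throughout.

If they escape, embed them in a thin film of 1.5% low-melt agarose cooled to about 35 °C. Methylcellulose is easier for snapshots but only slows them. Avoid nickel for trafficking experiments, because stopping the cilia also disrupts feeding.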